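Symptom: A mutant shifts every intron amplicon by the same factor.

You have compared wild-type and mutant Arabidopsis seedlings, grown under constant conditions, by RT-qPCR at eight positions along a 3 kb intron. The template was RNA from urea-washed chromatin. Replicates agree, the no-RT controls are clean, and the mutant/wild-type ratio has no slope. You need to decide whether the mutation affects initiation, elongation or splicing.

Possible causes: Initiation alone may have changed. However, excised introns can survive the wash. If slowly degraded from the 5' end, they add 3' signal that cancels the nascent gradient and conceals faster splicing.

Remedy:

1. Run the same amplicons on total RNA, ideally from the same harvest, and calibrate them against genomic DNA.
2. Examine wild-type total RNA before taking ratios. If it declines toward the 3' end, lariat degradation outpaces elongation, and a rising mutant/wild-type total RNA ratio indicates slower splicing. If it climbs, a rising ratio indicates faster splicing.
3. Fit both fractions' ratios with S(x) = F[(L − x)/v + 1/ks + fx/kd]. Here x is position, L intron length, F initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. Fix the retained fraction f at 1 for total RNA, and fit one chromatin value for both genotypes. Constrain v independently by polymerase profiling.
4. Predict chromatin from the total RNA fit alone, setting f = 0. A predicted decline that your data lack suggests retention.

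This last check matters because the evidence for retention is indirect and limited. Also test whether slower lariat degradation in the mutant could explain a rising ratio.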